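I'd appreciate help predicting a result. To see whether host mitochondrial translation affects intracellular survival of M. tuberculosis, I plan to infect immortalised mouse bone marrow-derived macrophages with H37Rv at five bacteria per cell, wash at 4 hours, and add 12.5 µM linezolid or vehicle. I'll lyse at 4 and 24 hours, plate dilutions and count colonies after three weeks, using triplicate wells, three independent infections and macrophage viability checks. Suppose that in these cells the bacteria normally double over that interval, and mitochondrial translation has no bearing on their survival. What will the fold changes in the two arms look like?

Colony counts report how many bacteria remain able to grow, whether a drug acted on the host or on the bacteria. Linezolid inhibits mitochondrial ribosomes because they resemble its primary target, the bacterial ribosome, and it is an established tuberculosis drug. A concentration of 12.5 µM is about 4.2 µg/ml, against a typical H37Rv minimum inhibitory concentration of roughly 0.25–1 µg/ml. Intracellular exposure would have to be many times lower than that in the medium for the bacteria to escape, and linezolid enters macrophages well enough to act there. Normal macrophage viability would not reveal this effect.

Drug carried onto the plates could also suppress colonies, but removing the medium and diluting the lysate should leave it far below inhibitory levels. The important exposure is the 20 hours inside the cells, during which linezolid should mainly arrest growth, with limited killing.

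The vehicle arm should therefore rise about twofold, while the linezolid arm stays near onefold or falls slightly, roughly 0.6–1.2 times its starting count. Treated wells will yield about half as many colonies as controls even though mitochondrial translation plays no part, so this comparison cannot answer the host question. A better design would use an independent host perturbation, such as knockdown of a mitoribosomal protein or mitochondrial elongation factor, with reduced MT-CO1 confirming the effect. Macrophage-free cultures given the same linezolid dose would demonstrate the direct antibacterial action.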